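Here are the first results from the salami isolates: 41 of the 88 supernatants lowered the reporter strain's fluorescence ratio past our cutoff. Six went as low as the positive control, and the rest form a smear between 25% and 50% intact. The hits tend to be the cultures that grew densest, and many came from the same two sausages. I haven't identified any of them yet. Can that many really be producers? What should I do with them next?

Probably not. The six strong hits are good candidates, but a smear that tracks culture density looks like lactic acid, which can lower a pH-dependent reporter's ratio without any bacteriocin, even in strong buffer. You may also have isolated the same few strains repeatedly from those two sausages, possibly their starter cultures.

Measure the supernatants' pH, adjust them to that of the assay buffer, and retest all 88, since acid may hide producers too. Give the 41 hits a few twofold dilutions. Include a dense nonproducer culture treated identically, and set your cutoff from that. Spike some of it with nisin to confirm that real activity still shows. If the reporter is pHluorin, acid can erase its two excitation peaks, so also excite at 440 nm. Trust a ratio only if that reading is below the mean of those at 400 and 480 nm. Otherwise, recheck the pH and repeat.

Treat the survivors with proteinase K, about 1 mg/mL for two hours at 37 °C, alongside untreated and enzyme-only controls. Loss of activity points to a bacteriocin. If it persists, try catalase to check for peroxide, bearing in mind that some peptides resist proteases. Confirm inhibition by spotting neutralised supernatant on an indicator lawn.

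Meanwhile, restreak the hits and freeze glycerol stocks now, since production is often plasmid-borne and can be lost. Identify the confirmed ones by MALDI-TOF or 16S sequencing, group duplicates by rep-PCR, and sequence one genome per group to search with BAGEL or antiSMASH. If time is short, start with the six. I would expect a handful of distinct producers.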